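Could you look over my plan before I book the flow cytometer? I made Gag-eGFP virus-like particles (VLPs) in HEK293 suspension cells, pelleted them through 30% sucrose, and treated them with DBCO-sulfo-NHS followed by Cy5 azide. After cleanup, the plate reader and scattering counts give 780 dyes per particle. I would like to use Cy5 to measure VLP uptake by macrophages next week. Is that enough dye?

Dividing total dye by total particles assumes that everything labels alike. However, extracellular vesicles pellet with VLPs and can capture nearly all the dye, leaving only a few percent of VLPs detectably labelled. Your assay could be following vesicles.

First calculate the vesicle fraction, f = 1 − green particles/total particles. Label vesicles from a matched mock transfection at the same vesicle concentration, and measure their dyes per particle, E. Each VLP then carries about (780 − fE)/(1 − f). If that is within error of zero, and few green spots show Cy5 under the microscope, follow eGFP instead.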